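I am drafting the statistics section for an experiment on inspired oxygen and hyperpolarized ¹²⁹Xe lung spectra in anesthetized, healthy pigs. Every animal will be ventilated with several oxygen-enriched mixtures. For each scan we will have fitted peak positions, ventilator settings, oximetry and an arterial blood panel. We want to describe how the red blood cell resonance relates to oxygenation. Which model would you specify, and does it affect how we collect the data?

The usual choice is to model the shift as increasing with hemoglobin saturation, as it does in people. For pigs, that has the wrong sign and uses a predictor stuck near 100%. Their red cell resonance moves downward with added oxygen and seems to continue after saturation, by some 2 ppm between 40% and pure oxygen.

Specify arterial oxygen pressure as the predictor, accounting for repeated scans within animals. Anticipate a loss of about 1 ppm per 100 mmHg over roughly 180 to 390 mmHg. Little evidence backs that slope, so estimate it afresh and let your middle mixtures test a logarithmic alternative. Restrict conclusions to healthy pigs.

Make the red cell minus membrane difference a second outcome. The membrane resonance should be steady to about 0.1 ppm, so a true effect reduces this difference, whereas a gas reference error cancels out.

During collection, shuffle the mixtures, equilibrate for about 20 minutes, and draw blood right before scanning. Standardize inflation, save contrast for last, and make sure your fitting limits comfortably include 206 to 211 ppm.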